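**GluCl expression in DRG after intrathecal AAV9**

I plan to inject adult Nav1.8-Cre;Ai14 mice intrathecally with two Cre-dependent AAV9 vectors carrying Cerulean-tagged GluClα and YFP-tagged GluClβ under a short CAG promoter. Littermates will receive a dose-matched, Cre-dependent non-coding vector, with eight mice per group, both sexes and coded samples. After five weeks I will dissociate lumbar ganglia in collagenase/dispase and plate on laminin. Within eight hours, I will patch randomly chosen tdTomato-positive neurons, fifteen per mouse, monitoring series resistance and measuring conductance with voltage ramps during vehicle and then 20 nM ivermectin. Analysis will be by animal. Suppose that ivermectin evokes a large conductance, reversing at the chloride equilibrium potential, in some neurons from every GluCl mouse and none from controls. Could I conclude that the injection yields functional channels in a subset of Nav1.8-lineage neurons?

Whole-cell recording can only report channels that survive the journey from animal to dish, so dissociation is the first concern. Collagenase and dispase could clip extracellular protein, and removing axons discards any channels located there. Both effects would reduce the response, however, and neither could create one. Recording within eight hours also leaves little opportunity for culture to generate expression that was absent after five weeks in the animal.

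Ivermectin is a clean probe only where the host cell lacks a comparable response. Sensory neurons carry GABA-A receptors and can express P2X4, both of which the drug modulates. At 20 nM without added agonist, substantial activation is unlikely, and P2X4 would give a cation current. The control neurons share these native receptors, the viral dose and the isolation procedure, so their silence weighs heavily against this explanation. A deteriorating seal could mimic a conductance increase, particularly because drug always follows vehicle, but leak should reverse near zero and appear in both groups. Ivermectin lingering in the tubing would tend to activate channels early and shrink the measured change.

The two-vector design raises another question, because efficient ivermectin responses depend on both subunits reaching the same cell. Incomplete co-transduction would lower the responding fraction, which the word subset already allows for. Choosing cells by tdTomato avoids favouring those with bright channel tags, and the red reporter is readily separated from Cerulean and YFP. It marks past Cre activity rather than current Nav1.8 expression, matching a claim about lineage. Some Cre-independent expression elsewhere is possible, but exclusivity is not being claimed, and neither is neuronal silencing, which would depend on the native chloride gradient.

The risk of a misleading positive therefore appears low, and the experiment should go ahead as planned. The described result would support, with high confidence, the conclusion that the injection yields functional channels in a subset of Nav1.8-lineage neurons, as measured in their freshly isolated cell bodies.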